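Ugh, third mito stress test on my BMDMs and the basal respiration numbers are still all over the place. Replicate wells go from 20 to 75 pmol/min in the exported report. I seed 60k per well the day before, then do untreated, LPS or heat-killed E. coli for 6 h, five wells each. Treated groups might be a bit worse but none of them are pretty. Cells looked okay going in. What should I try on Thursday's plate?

My best bet is uneven cell numbers under the probes, from seeding or washing, since your untreated wells scatter too. Before Thursday, open the old runs in Wave and view OCR by plate position. Low OCR with low ECAR and normal percentage drug responses suggests missing cells. Row or edge patterns suggest pipetting or evaporation, while erratic raw O2 traces suggest bubbles or sensors. Check each blank too, although a bad one shifts all wells together.

Assuming a 96-well plate, I'd make these changes:

1. Seed more evenly. Lift gently with cold PBS and 2 to 5 mM EDTA, strain out clumps, and remix the reservoir every couple of columns. Seed in 80 µL and leave the plate at room temperature for an hour before incubating.

2. Wash gently. Use a pipette against the wall, wash twice, and always leave about 20 µL behind. Photograph the well centres before and after, because a bare patch under the probe is easy to miss.

3. Raise the signal. At 20 pmol/min you're near the bottom of the useful range, so compare 60k, 80k and 100k, with eight wells per treatment at each density.

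4. Keep the setup consistent. Hydrate the cartridge overnight, dislodge bubbles under the sensors, use warm pH 7.4 medium, and allow 45 to 60 minutes at 37°C without CO2. Take five baseline readings and use the last if they have settled.

Afterwards, stain with Hoechst and plot OCR against central nuclear counts within each group. If they track, it's cell number, and your photos will tell you whether seeding or washing is responsible. For washing losses, coat with poly-D-lysine or Cell-Tak. Aim for a replicate CV below about 15 to 20%.

If even monolayers still scatter, try another cartridge lot with an easy cell line and several medium-only wells. Noise there means it's time to have the instrument checked.

If only treated wells stay noisy, look for high OCR after rotenone/antimycin A, which the report subtracts to get basal respiration. Prior FCCP can inflate that rate in macrophages infected with mycobacteria. That may not apply to your stimuli, but matched wells given vehicle instead of FCCP would tell you.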